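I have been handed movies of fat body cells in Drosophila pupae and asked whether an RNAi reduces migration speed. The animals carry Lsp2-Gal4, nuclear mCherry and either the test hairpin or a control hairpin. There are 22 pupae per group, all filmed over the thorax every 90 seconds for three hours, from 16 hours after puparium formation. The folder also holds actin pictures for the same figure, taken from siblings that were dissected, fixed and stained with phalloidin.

Ordinarily I would track the cells and compare groups directly, which can mislead when the moving cells express an actin reporter. With this driver, Utrophin-GFP slows fat body cells and visibly alters their meshwork, while GMA-GFP shifts speed without such clues, despite its past use here. For live actin I would pick LifeAct-GFP, which causes no significant shift, and check it against nuclei alone.

These actin pictures, though, come from phalloidin applied to fixed siblings. No actin probe was present in the filmed animals, so there is no reporter bias to estimate and no extra cross to make. The ordinary comparison is right.

I will track nuclei in Z projections, repair bad links and retain tracks spanning at least 90 minutes. Each speed is path length over duration, and each pupa contributes one mean. Stage, region and frame interval already match. I will report the RNAi mean divided by the control mean, minus one, with a confidence interval based on pupae, and read it as the effect of the hairpin.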